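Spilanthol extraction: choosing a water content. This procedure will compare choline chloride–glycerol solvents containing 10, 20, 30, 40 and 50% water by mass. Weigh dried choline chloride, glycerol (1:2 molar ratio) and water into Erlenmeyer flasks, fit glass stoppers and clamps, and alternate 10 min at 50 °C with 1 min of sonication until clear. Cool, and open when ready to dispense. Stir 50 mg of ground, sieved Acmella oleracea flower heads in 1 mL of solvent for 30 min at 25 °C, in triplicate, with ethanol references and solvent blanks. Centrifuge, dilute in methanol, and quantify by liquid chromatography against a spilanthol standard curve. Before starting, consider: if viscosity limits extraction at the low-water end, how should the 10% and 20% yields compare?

Choline chloride and glycerol form a liquid held together by a dense network of hydrogen bonds, with a viscosity of a few hundred mPa·s at 25 °C when dry. Such a liquid wets plant powder slowly, penetrates it poorly and slows the outward diffusion of dissolved compounds. Water loosens the network, and the first additions have the greatest effect: going from 10% to 20% should lower viscosity by roughly two- to threefold. In a fixed 30-minute extraction that has not reached equilibrium, faster transport means more spilanthol recovered. Water also makes the solvent less favourable to this fairly lipophilic amide, which works against the gain at higher contents.

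The comparison depends on the solvents keeping their weighed compositions, so consider whether repeated warming could drive off water. The flasks are stoppered and clamped throughout, which confines evaporation to the headspace. Even over pure water at 50 °C, 100 mL of headspace holds only about 8 mg of vapour, and these mixtures release less. A 20 g batch, for example, would need to lose roughly 200 mg to shift by one percentage point, and the formulations are ten points apart. Cooling before opening condenses most of that small amount of vapour anyway. The weighed water contents can be taken as correct.

If viscosity is limiting, the 20% solvent should therefore give a higher spilanthol yield than the 10% solvent. The increase will probably be smaller than the fold change in viscosity, because recovery rises less than proportionally with diffusion rate and levels off as equilibrium approaches. Further along the series, expect yields to flatten and then fall as poorer solvation outweighs further thinning. Express each yield as milligrams per gram of flower head, compare it with the ethanol reference, and choose the water content at the top of that curve.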